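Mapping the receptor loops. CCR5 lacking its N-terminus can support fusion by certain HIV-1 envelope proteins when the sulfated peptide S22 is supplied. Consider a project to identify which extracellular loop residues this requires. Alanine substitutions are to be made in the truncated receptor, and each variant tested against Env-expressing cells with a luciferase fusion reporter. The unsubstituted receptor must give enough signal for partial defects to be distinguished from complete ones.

Add 200 μM S22 when the cells are combined, and incubate for 2 h at 27°C followed by 2 h at 37°C. For one Env at least, this yields severalfold more fusion than direct incubation at 37°C. Restricting peptide to the hold's last 30 minutes loses that advantage, leaving less signal against which to grade variants. Because other Envs and receptor densities may respond differently, first run the unsubstituted receptor on the full and direct schedules, each with and without 200 μM peptide. If the hold clearly improves rescue, use it for the entire panel.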